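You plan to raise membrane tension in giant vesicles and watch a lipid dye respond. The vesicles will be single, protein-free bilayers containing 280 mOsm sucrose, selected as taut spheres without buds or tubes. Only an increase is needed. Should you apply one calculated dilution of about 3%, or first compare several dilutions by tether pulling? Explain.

Inferring tension from dilution is unsafe when the object can compensate. Stimulated HL-60 cells can keep their tether force and polarity at 140 mOsm, yet tense and depolarize at 70, possibly because reserves or regulation run out. Results are mixed across labs, so with cells the dose must be checked.

Compensation, however, needs spare area or some means of adjustment. These vesicles have no folds, cytoskeleton or transporters, and sucrose stays trapped, so incoming water must stretch the bilayer. A 3% volume gain adds about 2% area, a substantial strain for lipid. Use the single calculated dilution, mix gently, and image the intact vesicles.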